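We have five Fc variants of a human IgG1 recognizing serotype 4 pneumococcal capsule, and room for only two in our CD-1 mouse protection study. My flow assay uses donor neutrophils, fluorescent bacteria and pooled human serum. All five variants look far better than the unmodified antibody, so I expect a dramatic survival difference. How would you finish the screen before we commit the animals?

Make CD-1 serum part of the screen itself. Despite mouse complement's weak reputation, 2.5% supports uptake by human neutrophils. Titrate all six antibodies in it, each with a heat-inactivated mouse serum control (56°C, 30 minutes), alongside your human serum plates. Pick your two from the mouse curves, favoring variants active in both sera. Human serum alone can inflate their lead, since the unmodified antibody may perform much better with mouse complement and protect animals. Evidence for this is limited, so keep that antibody in the study at equal and threefold doses.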